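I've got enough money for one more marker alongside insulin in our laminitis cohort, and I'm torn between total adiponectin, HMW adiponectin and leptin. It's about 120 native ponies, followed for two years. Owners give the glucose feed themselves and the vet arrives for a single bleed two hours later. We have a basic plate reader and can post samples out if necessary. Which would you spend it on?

I'd spend it on total adiponectin. It has the best prospective evidence of the three, with low concentrations predicting laminitis in ponies. It also seems to change little after a glucose feed, so your single two-hour sample should do, and it stays informative when an owner gets the timing wrong or a pony leaves half the bucket.

I'd post the samples to a laboratory with an equine-validated assay, because kits sold for horses vary widely in quality. Ask for dilution and precision data, the preferred sample type, and a batch price. Check too that they expect to keep the same method throughout, since values and risk cut-offs don't transfer between assays.

HMW adiponectin fits your design poorly. The glucose feed can raise it within two hours and hide a low resting value, and the rise varies too much between ponies to correct for. With an extra bleed before the feed, it would be my choice if your question were mainly about mechanism, or if sending out proved too expensive and you could get an ELISA with published equine validation. It has less evidence for prediction, and 120 samples in duplicate will take about four plates per round, plus your own dilution checks. Leptin mostly reflects fat mass and has been less convincing as a predictor, so I'd only choose it if adiposity were the focus. Condition and crest scores give you some of that for free.

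If the budget covers one measurement per pony, use the enrolment sample, ideally collected in the same season for everyone and while they're sound. Have it separated the same day and frozen in three or four 0.5 ml aliquots at minus 80 °C, so you can later add markers that don't need a pre-feed sample. Ask owners to record feed time and leftovers, and vets the actual bleed time, since insulin depends on all three.

Your main limit will be the number of cases, perhaps only 10 to 20 unless these are high-risk ponies. Keep adiponectin as a continuous variable and plan one simple test of whether it adds anything to insulin.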